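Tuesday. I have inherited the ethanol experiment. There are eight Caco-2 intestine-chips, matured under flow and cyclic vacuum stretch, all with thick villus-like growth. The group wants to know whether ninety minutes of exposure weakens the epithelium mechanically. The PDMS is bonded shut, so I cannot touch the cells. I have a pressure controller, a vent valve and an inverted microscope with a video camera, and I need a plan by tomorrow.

The natural first move is to apply the same vacuum before and after ethanol and look for extra stretch. But the PDMS supplies nearly all the stiffness, so I could get identical pictures from healthy and ruined tissue.

Damping gives me a better chance. Recovery time goes roughly as total damping over total stiffness, and growth this thick might take a bare chip's 0.7 s or so up to about a second. I won't trust an estimate from flat monolayer constants, which could make that look negligible.

First I'll step through several pressures to see that steady strain scales linearly, as a standard linear solid should. My controller sets load, so the quantity to extract is the retardation time, τ_c.

For each reading I'll let the chip settle at about 10% stretch, dump the vacuum and film six seconds at 20 frames per second. The membrane moves vertically too, so I must watch focus. I'll convert widths to strains, drop any initial jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and examine the residuals.

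Four chips get ethanol and four get medium. I'll take three releases apiece at the start and every fifteen minutes. The medium group will tell me whether healthy tissue holds its value that long.

The step I cannot skip comes last: about an hour of trypsin, a look to confirm empty channels, and the same recordings with the pneumatics untouched. Otherwise I won't know how much delay belongs to silicone and airflow. I'll call it damage if τ_c slides toward that floor by more than my release-to-release and chip-to-chip spread. I can't claim a tissue modulus from it.

The damping explanation is inferred, and not every lab sees the effect. I'll therefore image junctions with a live label before stripping and check that my controls really are slower than their empty chips. If they aren't, vent speed and maturity are my first suspects.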